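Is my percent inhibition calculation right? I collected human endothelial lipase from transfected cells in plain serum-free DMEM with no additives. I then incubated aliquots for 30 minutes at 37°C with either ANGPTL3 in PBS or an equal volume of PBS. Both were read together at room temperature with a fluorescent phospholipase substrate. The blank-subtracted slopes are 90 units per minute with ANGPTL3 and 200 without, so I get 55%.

Yes, 1 − 90/200 gives 55%. This calculation can mislead when heparin is present, because heparin can hasten the soluble enzyme's decay at 37°C while also blocking ANGPTL3. Samples containing it need their own baseline, incubated equally long. You harvested in plain medium and added only PBS or protein in PBS, so that does not arise here. The enzyme still loses activity when warm, but your buffer control spent the same 30 minutes warming and accounts for that. Report the value with its incubation conditions and the variation among replicates.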